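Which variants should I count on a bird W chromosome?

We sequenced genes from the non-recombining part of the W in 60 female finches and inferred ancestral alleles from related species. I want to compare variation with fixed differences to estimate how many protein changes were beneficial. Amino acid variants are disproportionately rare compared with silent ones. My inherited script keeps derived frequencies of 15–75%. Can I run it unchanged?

**Best answer:** That risks overestimating adaptation. Without recombination, sweeps carry weakly deleterious mutations to fixation, and your script discards the high-frequency variants that reveal this.

Calculate R = non-synonymous polymorphisms/(synonymous polymorphisms + 1). Adaptive substitutions equal non-synonymous fixations minus R × synonymous fixations. If R below 15% clearly exceeds R at 15–75%, and your script's estimate is positive, hitchhiking is likely, so include every unfixed variant at or above 15%. Report both estimates.

Keep the ceiling if competing beneficial mutations dominate instead. If background selection dominates, either window can underestimate heavily.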